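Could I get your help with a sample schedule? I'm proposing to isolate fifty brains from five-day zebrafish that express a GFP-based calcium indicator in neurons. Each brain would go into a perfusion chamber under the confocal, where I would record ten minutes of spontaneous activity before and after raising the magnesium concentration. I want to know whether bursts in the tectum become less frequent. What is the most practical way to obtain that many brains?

Plan on fresh hand dissection, spread across your imaging days. Fifty brains would be a tedious batch for immunostaining, and for that purpose I would suggest trying trichloroacetic acid fixation followed by collagenase, which can free brains in bulk. Your measurement is neuronal activity, though, and fixed neurons have none.

Have oxygenated recording saline flowing before you begin. Anesthetize one larva according to your approved protocol, remove the eyes and overlying skin, and lift out the brain without gripping the tectum. Move it to the chamber in a wide-bore pipette and secure it gently. Allow the same recovery period for every brain, long enough for the anesthetic to wash out.

Record the baseline, switch to high magnesium and record again. Include some brains that receive ordinary saline in both periods, so that you can distinguish the treatment from a decline over time.

The recordings alone take twenty minutes per brain, so a stockpile would only sit and deteriorate. Book roughly a week of microscope time and dissect each brain shortly before its turn.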